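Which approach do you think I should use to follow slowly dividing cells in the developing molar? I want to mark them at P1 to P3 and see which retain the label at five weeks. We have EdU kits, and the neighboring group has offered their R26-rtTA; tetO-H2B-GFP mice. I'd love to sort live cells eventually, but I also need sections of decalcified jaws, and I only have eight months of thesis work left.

I'd use EdU. You can start with the next litter, it works in decalcified sections, and eight months leaves room for a repeat.

Give about 10 mg/kg subcutaneously once daily from P1 to P3, and watch weight gain. Collect a pup or two at P4 to confirm initial labeling, some at two to three weeks, and at least four at five weeks. Fix jaws overnight in 4% PFA, then decalcify in 10% EDTA at pH 7.4, allowing two to three weeks for the oldest. Wash thoroughly before the click reaction, since EDTA chelates copper, and include gut from the P4 pups as a staining control.

Cells that divided and then differentiated, especially odontoblasts, will also retain label, so co-stain for differentiation markers before calling anything slow cycling. EdU will also miss cells that never entered S phase during the pulse.

H2B-GFP is the better choice if live sorting becomes essential, because standard EdU detection requires fixation. It also labels nondividing cells and survives EDTA decalcification for cryosections. However, milk may deliver too little dox for a strong pulse, and leaky expression can mimic retention. If your neighbors have breeders ready and your protocol covers them, pilot one litter alongside, with end-of-pulse and never-induced controls. Keep the dam on dox chow from P1 to P3 and also inject half her pups at P1 (100 mg/kg dox intraperitoneally) to see whether the molar needs direct dosing. If it would take new crosses, leave sorting until after the thesis.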